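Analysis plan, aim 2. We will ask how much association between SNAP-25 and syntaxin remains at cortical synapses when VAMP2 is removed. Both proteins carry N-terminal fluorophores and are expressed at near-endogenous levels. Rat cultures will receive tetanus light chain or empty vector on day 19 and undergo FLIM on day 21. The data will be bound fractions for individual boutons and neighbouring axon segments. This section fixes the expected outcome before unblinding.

The cleaved protein, VAMP2, carries neither label, so the imaged pair can still associate. We therefore will not predict zero binding. Post-fusion cis complexes should clear, bringing shafts near background, while boutons should remain hotspots, probably through binary complexes promoted by the active zone. Our prediction for silenced boutons is the mean bouton-minus-shaft difference in vector controls at matched acceptor levels, likely around 12%. We will judge cleavage by VAMP2 staining and loss of shaft signal. Persistent bouton FRET will count neither as failed treatment nor as release readiness.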